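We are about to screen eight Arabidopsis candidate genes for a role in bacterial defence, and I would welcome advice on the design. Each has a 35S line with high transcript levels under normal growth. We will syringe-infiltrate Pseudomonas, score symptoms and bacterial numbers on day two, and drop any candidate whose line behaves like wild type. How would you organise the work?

Build in an expression measurement during the infection, or you may discard a gene that was hardly overexpressed when it mattered.

Your existing figures can mislead in two ways. First, a day or so after Pseudomonas enters an Arabidopsis leaf, a 35S transgene may be yielding less, the same or more. Experience differs among laboratories, and the cause has not been identified. Second, the wild-type baseline can move. Native induction is capable of cancelling a transcript excess of around fivefold, although that need not happen with your genes.

1. Prepare an assay for each candidate that counts endogenous and transgenic product together. With eight genes, RT-qPCR within the shared coding sequence is practical. Add immunoblots where you have antibodies to the proteins themselves. Tags and GUS cannot supply the wild-type value.
2. Allocate a minimum of three plants to every genotype, treatment and harvest. Include wild type and buffer controls, and use the screen's own inoculum and growth chamber.
3. Take the infiltrated leaves between 14 and 20 hours, then again on day two as you score.
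4. Standardise RNA to references that infection leaves unchanged, and blots to total protein.
5. Set each infected line against its buffer control. A steady line can keep its uninfected figure, for this strain, dose and timing. For any other, give the figure from infected leaves.
6. Set each infected line against infected wild type at both harvests. Give this step the most weight, since it shows whether the plants you scored really differed in expression.

Then sort the candidates. Advance those with a clear excess and a phenotype. Set aside those with a clear excess and no phenotype, as showing no overexpression effect in this assay. Confirm any phenotype that lacks a clear excess in an independent line. Where there is neither excess nor phenotype, keep the gene for a second round.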